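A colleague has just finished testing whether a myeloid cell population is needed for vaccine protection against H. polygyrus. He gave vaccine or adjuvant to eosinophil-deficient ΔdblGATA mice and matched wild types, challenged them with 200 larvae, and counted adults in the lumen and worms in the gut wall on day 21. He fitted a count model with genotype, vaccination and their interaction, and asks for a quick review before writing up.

These counts come from mice that have lived through larvae leaving the intestinal wall at about days 7–9. When monocytes or macrophages are impaired, that stage can bring fatal bleeding. Unvaccinated CCR2 knockouts, for example, may be lost while vaccinated ones survive and clear infection. Such experiments call for a survival pilot, early sampling if needed, and a main comparison between vaccinated groups.

His line lacks eosinophils, however, and that deficiency is not known to cause these deaths. The ordinary four-group analysis is appropriate, and he should go ahead with it.

He should report the interaction with its confidence interval and calculate protection within each genotype as 1 − (vaccinated mean / adjuvant mean), using that genotype's own controls. As usual, the write-up should give group sizes, show that adjuvant controls were infected, and confirm the cell deficiency in the intestine.

His wall counts belong beside the luminal ones, because vaccinated mice without eosinophils can retain live worms in the tissue after the lumen clears. No redesign or extra cohort is needed.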